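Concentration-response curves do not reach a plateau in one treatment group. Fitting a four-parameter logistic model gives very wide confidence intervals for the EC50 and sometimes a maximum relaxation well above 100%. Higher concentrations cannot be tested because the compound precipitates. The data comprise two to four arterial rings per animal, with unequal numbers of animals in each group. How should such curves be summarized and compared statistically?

Compare the responses over the concentrations actually tested, and do not report an EC50 or maximum for the group without a plateau. Those data cannot identify the upper asymptote, and because the EC50 is defined relative to it, both estimates become unstable.

For the main analysis, express relaxation as a percentage of preconstriction and fit a mixed model with treatment, concentration (as a factor) and their interaction as fixed effects. Include random effects for animal and for ring within animal, ideally with an autoregressive correlation across cumulative concentrations. This accommodates unequal numbers of rings and animals. Use Kenward-Roger or Satterthwaite degrees of freedom, and report group differences with 95% confidence intervals, applying a Holm correction across concentrations.

Several summaries are useful alongside it, calculated identically for every group:

- Area under the curve against log concentration, over a common range, gives the best single measure of overall response.
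- Relaxation at the highest soluble concentration is easy to interpret, but should not be labeled Emax.
- The concentration producing a fixed effect, such as 30% relaxation, compares potency when the curves cross that level. Report any that do not as greater than the highest concentration, rather than dropping them.

A simpler, sound alternative is to average the rings within each animal and compare areas using Welch's t test or Welch's ANOVA. If rings from the same animal received different treatments, use a paired analysis. In either approach, n is the number of animals.

Constraining the logistic fit is reasonable only with independent evidence for the maximum. Fix the bottom at zero, share or fix the top, compare log EC50 values, and show how much they depend on that assumption. Full relaxation to papaverine shows what the tissue can do, but does not establish the compound's maximum.

Finally, exclude concentrations at which precipitation occurred, and check a matched vehicle time control, since solvent or fading tone can produce a curve that never levels off. Plot the animal means without extrapolating.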